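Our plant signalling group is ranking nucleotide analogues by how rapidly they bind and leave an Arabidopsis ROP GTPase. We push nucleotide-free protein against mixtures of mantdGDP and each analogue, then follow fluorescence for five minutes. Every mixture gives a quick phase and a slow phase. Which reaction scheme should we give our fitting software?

The standard scheme has two competing binding reactions, but it blames the analogue for any delay caused by the protein itself. Empty KRas can apparently hold about a quarter of its molecules in a slowly converting, non-binding form. Whether your ROP does needs checking.

Collect five minutes with only protein and mantdGDP, and fit a numerically integrated one-step model. If fluorescence keeps rising beyond that prediction, add a pre-equilibrated non-binding ⇌ binding-competent step. Fit this control jointly with each analogue's concentration series, so that it pins down the protein's contribution.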